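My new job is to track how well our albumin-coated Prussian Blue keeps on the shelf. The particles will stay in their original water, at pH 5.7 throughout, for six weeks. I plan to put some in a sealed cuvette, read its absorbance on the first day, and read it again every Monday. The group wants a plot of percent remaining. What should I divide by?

My instinct is to divide by the first day's reading. Is there any reason that would be unfair to the later ones?

It would be if I were taking the starting value in mildly acidic water and the rest in pH 7.4 phosphate. With 40 nm cubes coated in human serum albumin, that move shifts the peak toward the blue and takes about a fifth off it in seconds. It's an acid-base response, and I would be mistaking it for lost particles. In that experiment I'd need a starting value from the freshly mixed buffer sample.

But my particles never change medium. They begin in water at pH 5.7 and finish in the same water at pH 5.7, so nothing moves that equilibrium between readings. The first measurement already represents the conditions of all the others.

The ordinary calculation is right, then. I'll blank with water, keep the wavelength the same each week, and plot 100 × that Monday's absorbance / the first day's absorbance.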